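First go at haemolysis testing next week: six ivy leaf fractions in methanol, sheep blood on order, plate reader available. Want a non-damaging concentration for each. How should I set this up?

I'd run a twofold series of each fraction against washed red cells, from 500 down to about 0.5 µg/mL in triplicate, since ivy saponins can lyse at low concentrations. Keep methanol at 1% throughout, which needs 50 mg/mL stocks. If yours are weaker, dry and redissolve them, or start lower.

Wash defibrinated or anticoagulated blood in PBS at 800 g for 5 minutes, at least three times and until the supernatant is clear. Resuspend packed cells at 2% and mix 100 µL with 100 µL of double-strength sample in V-bottom plates. Include PBS, 1% methanol, 0.1% Triton X-100 for complete lysis, and cell-free blanks at every dose, because leaf pigments absorb.

Incubate sealed for an hour at 37 °C, spin, transfer 100 µL of supernatant to a flat plate, and read at 540 nm. Use 415 nm if the signal is weak, or microtubes if you can't spin plates.

After blank correction, percent haemolysis is 100 × (sample minus vehicle)/(Triton minus vehicle). Take the highest concentration that stays below 5%, along with all lower doses, on three separate days. Saponin curves are steep, so use finer steps near that threshold. If lysis falls again at higher doses, don't count those as safe. The damaging material may be precipitating in PBS, so check the cell-free blanks for haze or a pellet.

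Try the controls alone first, and never freeze the blood. If these doses are destined for cultured cells, confirm them there, since sensitivity differs.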